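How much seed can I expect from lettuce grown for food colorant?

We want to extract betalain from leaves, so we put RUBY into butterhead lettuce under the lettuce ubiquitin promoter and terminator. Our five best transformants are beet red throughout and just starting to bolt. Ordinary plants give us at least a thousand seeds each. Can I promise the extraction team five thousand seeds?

Seed yield in lettuce with this cassette is better predicted by color than by vigor. A solid red plant can grow well, make yellow pollen, and still give only 0–50 selfed seeds. Your five may therefore total 250 at best, and some may give none.

The trouble appears to be male sterility, since such plants accept normal pollen but fail as pollen donors. Get staggered batches of wild-type lettuce going now, and find some already bolting if you can. Starting with the first flowers, wipe wild-type pollen onto the red plants' stigmas. Tag those heads, harvest them about two weeks later, and let the others self. Even then, expect tens of seeds per line, with half the crossed seedlings pigmented if there is one insertion. Count filled seed before promising anything.

If bulk seed matters more than pigment per leaf, switch to the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, which usually give fertile pink plants. The evidence covers few plants and cultivars, so compare crossed and selfed heads in your own material.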